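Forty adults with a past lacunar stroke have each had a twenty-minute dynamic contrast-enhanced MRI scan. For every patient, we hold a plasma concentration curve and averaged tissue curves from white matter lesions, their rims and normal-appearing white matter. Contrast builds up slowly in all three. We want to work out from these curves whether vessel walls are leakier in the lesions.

Contrast either occupies plasma or has crossed walls with permeability P and surface S. With negligible backflow, C_tissue = vp·C_plasma + PS·∫C_plasma dt. Dividing by C_plasma gives the Patlak line, whose intercept is plasma volume, vp, and whose slope, PS, mixes permeability with surface.

Therefore report vp, and regional contrasts from repeated-measures models of both `PS ~ region` and `PS ~ region + vp`.

Surface scales as vp/radius, however, so if lesions have fewer, wider vessels, adjustment can erase a real permeability increase. Labs disagree on whether lesion and rim vp are raised or lowered, so check yours.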